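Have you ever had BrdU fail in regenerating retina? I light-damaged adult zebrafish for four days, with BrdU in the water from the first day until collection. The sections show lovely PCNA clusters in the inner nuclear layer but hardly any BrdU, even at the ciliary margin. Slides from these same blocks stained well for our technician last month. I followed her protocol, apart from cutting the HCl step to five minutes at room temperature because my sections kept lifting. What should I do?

The shortened HCl step is almost certainly the problem. BrdU antibodies need denatured DNA, whereas PCNA antibodies don't, and the weak ciliary margin also points to detection.

- Restore her acid step, typically 2 N HCl for 30 minutes at room temperature or 37°C, then neutralize in 0.1 M borate, pH 8.5, for 10 minutes.
- To stop lifting, use Superfrost Plus slides, dry sections for two hours at 50°C, and postfix in 4% PFA for 10 minutes. Apply the acid with slides lying flat.
- If they still lift, try DNase I instead of acid, for 30 to 60 minutes at 37°C in buffer containing magnesium.

Compare both acid timings on adjacent sections first. If the margin stays blank with hers, replace the HCl and antibody aliquot.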